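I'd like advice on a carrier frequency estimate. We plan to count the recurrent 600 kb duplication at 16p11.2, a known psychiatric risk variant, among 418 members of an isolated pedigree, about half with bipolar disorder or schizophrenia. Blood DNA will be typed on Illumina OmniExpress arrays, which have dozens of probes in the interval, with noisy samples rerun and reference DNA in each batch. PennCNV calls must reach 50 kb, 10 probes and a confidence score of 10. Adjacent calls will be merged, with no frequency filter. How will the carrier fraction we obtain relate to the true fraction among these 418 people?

Let's start with what array calling was built on: diploid germline DNA, usually from blood, compared with a reference that has two copies at most loci. We have that kind of DNA, and relatedness doesn't alter a person's probe signals. The reference assumption could slip if we derived intensity clusters from a family full of carriers, shrinking the apparent gain. But carriers would need to be very common, standard external clusters avoid the problem, and heterozygous markers would still show allele fractions near one third and two thirds.

Could we miss a balanced rearrangement shared by affected relatives? Yes, but that would be a different variant. The duplication we're counting adds a third copy, which is exactly what arrays measure.

Could our filters lose it? At 600 kb and dozens of probes, it comfortably clears the size and probe cutoffs and should easily pass the confidence threshold. Rerunning noisy samples and merging fragments handle the usual losses, and no frequency filter will discard it for being common in this family.

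So we should obtain a carrier fraction that closely matches the true fraction among these 418 people, probably exactly. Any single miscall would shift it by only about 0.24 percentage points.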